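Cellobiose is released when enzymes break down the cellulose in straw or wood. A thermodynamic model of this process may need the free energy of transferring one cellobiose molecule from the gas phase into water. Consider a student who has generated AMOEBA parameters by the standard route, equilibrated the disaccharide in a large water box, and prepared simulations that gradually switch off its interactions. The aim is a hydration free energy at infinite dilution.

The student should first compare the hydroxyl oxygen quadrupoles with their gas-phase values. Standard practice scales them to 0.6–0.7, which suits small alcohols but leaves glucose about 4–6 kcal/mol less negative than its customary, uncertain reference. At 0.7, each hydroxyl loses roughly 1 kcal/mol of favorable hydration, so cellobiose suffers more. For dilute glucose and its 1→4-linked oligomers, restore full strength by dividing every component of each scaled quadrupole by the factor applied. This choice worsens diffusion in concentrated solutions, and its benefit should not be assumed above about 0.5 mol/kg.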